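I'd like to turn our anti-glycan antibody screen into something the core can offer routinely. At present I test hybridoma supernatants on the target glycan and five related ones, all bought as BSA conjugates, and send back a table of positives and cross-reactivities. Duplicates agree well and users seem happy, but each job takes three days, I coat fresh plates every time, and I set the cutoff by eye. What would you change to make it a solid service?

Your assay already works, so I'd keep the format and add stored plates, fixed controls and a written cutoff, starting with the cutoff because it makes reports comparable between jobs and operators.

Run each supernatant against unconjugated BSA as well as the six glycans, ideally adding a linker-only BSA conjugate, since immunization often raises antibodies to the carrier or linker. Every plate should carry spent medium from an irrelevant hybridoma and a reference antibody, with an antibody or lectin confirming each coating. As a starting rule, call a positive when it exceeds both the negative mean plus three standard deviations and three times its own BSA reading. Test that against your old jobs, and retest anything within 20% of the line.

To save time, coat in batches at your current concentration, block, treat with 2 to 5% sucrose or a commercial stabilizer, dry, and seal in foil with desiccant at 4 °C. That should make it a one-day job. Compare stored and fresh plates at one week, one month and three months to set an expiry date. If a conjugate dries badly, keep those plates in blocker at 4 °C and use them within a week. Buy large conjugate lots and overlap old with new, because glycan loading varies.

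I'd offer a single-dilution screen followed by titration of the hits, since a saturated target signal exaggerates cross-reactivity. Make sure the secondary detects both IgM and IgG, as many anti-glycan clones are IgM. For users needing broader specificity, refer their finalists to a glycan array facility. BSA conjugates alone are fine for finding hits, but a glycan can read negative on one carrier and bind on another. How often is unclear, so if users need to rule out a cross-reaction, retest finalists on both BSA and polyacrylamide conjugates, at 4 °C as well as your usual temperature, and on cells bearing that glycan.

Before launch, have a colleague run about twenty known samples blind on three days from your written protocol. Use those runs to set acceptance limits, such as duplicate CVs below 15% for positives and a fixed range for the reference. Then standardize the submission form and report, including raw readings, lot numbers, assay temperature and a statement that specificity was tested against these six BSA conjugates only.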